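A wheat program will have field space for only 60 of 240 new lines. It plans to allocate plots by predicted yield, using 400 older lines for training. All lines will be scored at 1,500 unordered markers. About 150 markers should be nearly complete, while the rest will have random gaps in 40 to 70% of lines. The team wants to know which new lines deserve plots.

In such cereal data, imputing from other markers improves prediction most over means when missingness is heavy, even though genotypes are then hardest to recover.

Which markers should inform the allocation? All 1,500 should, because keeping those with up to about 70% missing nearly always beats using only 150. Strict filtering may cost little if the remainder saturates the genome.

How should the gaps be filled? Means suffice only up to about 20% missing, so use them to initialize random forest regression. Taking the most complete markers first, fit 100 trees to each marker's observed calls from the other markers, without phenotypes, and enter their continuous average. Cycle until sum((new − old)²)/sum(new²) first increases, retaining the prior matrix, or until ten cycles are complete.

Should a low R² on masked calls change the allocation? It should not, because retreating to means would sacrifice whatever predictive gain imputation offers, large or small. Train the yield model on the imputed older lines and give the plots to the 60 new lines with the highest predictions.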